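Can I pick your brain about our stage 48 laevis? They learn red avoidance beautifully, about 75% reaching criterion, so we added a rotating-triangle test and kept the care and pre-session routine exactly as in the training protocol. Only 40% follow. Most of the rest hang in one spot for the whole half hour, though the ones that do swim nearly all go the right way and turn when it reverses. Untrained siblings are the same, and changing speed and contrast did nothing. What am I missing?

My bet is that you've carried over a pre-session feed. Red avoidance protocols commonly feed tadpoles just before training, with food in the dish too, because hungry animals learn poorly. That works against you in a following test, since a fed tadpole tends to park head down and filter, and you need it cruising. Withhold food for about 24 hours before the triangles.

The rest fits. Your swimmers go the right way and reverse, so they see the triangles perfectly well. Untrained siblings rule out an effect of the shocks, and the lack of change with speed and contrast points away from the stimulus. Look closely at the stationary ones: a head-down tilt, flickering tail tip and steady gulping would support feeding.

To test it, split one clutch into two groups of about 20. Give one the usual routine, and leave the other in clean medium without food for 24 hours. The best fast length is uncertain, so treat that as a starting point. Rinse the unfed group into food-free dishes, allow five to ten minutes to settle, and run the groups interleaved. Score the fraction swimming separately from the fraction of swimmers following. If I'm right, the first will rise while the second stays high. Then simply feed straight after the triangle test, and keep feeding before and during avoidance training. For animals doing both, run triangles first, give a day or two of normal meals as a precaution, then train.

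If they already go a day without food, or fasting changes nothing, the next suspect is that they've settled too thoroughly during a long acclimation. Shorten it and use a few two-minute trials, each starting with the same gentle tap. After that, check that the dish is at about 22°C, since cool tadpoles swim less, and try another time of day.

Should some still sit out, set a minimum swimming criterion in advance, retest those animals another day after feeding and a fresh fast, and report how many you excluded from each group. Counting them as visual failures would make any treatment that alters activity look as though it alters sight.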